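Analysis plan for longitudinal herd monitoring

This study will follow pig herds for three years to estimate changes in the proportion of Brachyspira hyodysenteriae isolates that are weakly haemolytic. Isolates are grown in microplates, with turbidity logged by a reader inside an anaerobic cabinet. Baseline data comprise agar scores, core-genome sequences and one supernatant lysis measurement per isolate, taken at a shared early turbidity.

Weak status will require low activity at two culture densities. Some strains match the strong reference only in denser cultures, so baseline data alone could inflate the weak proportion.

Pilot curves will establish reader-specific harvests corresponding to the working values of OD600 0.25 and 0.55. Later samples will be added where activity is still rising. Each harvest will include independent cultures and matched strong and weak controls. Lysis of washed sheep erythrocytes will be calculated from absorbances as 100 × (sample − sterile broth)/(detergent − sterile broth), with dilution at saturation.

Contrasts with the strong reference will be made per density, adjusted for multiplicity and interpreted against control spread. Isolates clearly lower at both will count as weak. Those catching up will count as strong in capacity and be flagged as density dependent. Candidates without later data will be reported as unresolved.

Candidates outside the main weak subclade will be retested first, beside a member, but only phenotype will determine status. Because the frequency of density dependence is unknown, estimates will be presented with and without flagged isolates.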